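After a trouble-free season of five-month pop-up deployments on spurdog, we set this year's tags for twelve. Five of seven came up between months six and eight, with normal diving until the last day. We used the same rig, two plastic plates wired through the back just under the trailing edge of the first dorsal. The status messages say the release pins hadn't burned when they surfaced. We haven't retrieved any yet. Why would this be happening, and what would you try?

Most likely the wires are working out through the thin muscle under the fin's trailing edge, too slowly to show in five-month deployments. Unburned pins argue against a programmed release, and normal diving to the end argues against death.

Move the plates forward so the front wire passes through the cartilage at the base of the first dorsal spine, which holds better than muscle alone. Avoid the hard spine and the vertebral column, checking depth on a similarly sized carcass first. Use rounded, padded plates with slight room for growth. This can hold for a year on large females, but is less certain on smaller fish, so inspect recaptures for wire migration.

Less likely is wire corrosion or fatigue, especially at twists or crimps joining different metals. If you find that, try heavy monofilament with matched crimps, or titanium wire with no mixed metals. Third is tether chafe or a slipping crimp, so keep the tether sleeved, double crimped and just long enough for the tag to clear the fin. Ask the manufacturer about broken pins too, since unburned doesn't mean intact.

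Recovering even one tag is the quickest way to tell, so borrow an Argos goniometer if any are transmitting, and advertise a reward. A complete rig points to pull-through, broken wire to corrosion or fatigue, a parted tether to chafe, and a bare tag to the pin or its loop.

If you get none back, I'd still anchor through the cartilage, tidy up the tether and use the largest females. Should twelve months still prove unreliable, staggered five-month deployments can cover the annual cycle.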